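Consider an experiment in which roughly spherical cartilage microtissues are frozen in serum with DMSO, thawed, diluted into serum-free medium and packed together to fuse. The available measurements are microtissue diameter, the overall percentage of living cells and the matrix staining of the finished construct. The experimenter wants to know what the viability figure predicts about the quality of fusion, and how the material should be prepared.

Reading high viability as a promise of sound joints overlooks where cells die. With uniform cell density, a dead shell of thickness t on radius R leaves viability (1 − t/R)³. For R = 250 µm and t = 10 µm, that is 88%, yet every joining surface is dead and can become a lasting, glycosaminoglycan-poor seam.

The suspected, unproven cause is abrupt protein withdrawal. Therefore remove DMSO first, in ten volumes of warm medium containing 90% serum. Allow five minutes each in 50% and 10% serum before going serum-free. Check the surfaces by confocal live/dead imaging.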